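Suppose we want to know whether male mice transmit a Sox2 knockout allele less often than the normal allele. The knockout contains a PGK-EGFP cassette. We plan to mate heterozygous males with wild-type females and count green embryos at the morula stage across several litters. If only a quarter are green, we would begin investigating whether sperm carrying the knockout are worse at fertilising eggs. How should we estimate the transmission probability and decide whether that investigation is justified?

Most people would first divide green embryos by total embryos and test the result against one half. Consider, however, what makes an embryo count as green. It must inherit the allele, with probability t, and then be detected, with probability d. The expected green fraction is therefore

f = t × d.

A quarter could mean t = 0.25 with perfect detection, or normal transmission with d = 0.5. Counting more embryos cannot separate these possibilities.

Here we cannot assume d = 1, because paternally inherited PGK-EGFP at Sox2 is weak in mouse embryos until the blastocyst stage. Counting morulae by colour biases the estimate of transmission downward.

Instead, score each embryo and then genotype it by PCR, including every dark one. Estimate t as PCR-positive embryos divided by all successfully genotyped embryos. Estimate d as green carriers divided by all carriers, since its value on your microscope has to be measured.

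Calculate a binomial confidence interval for t. Pursue the sperm investigation only if the genotypes themselves show a shortfall from one half.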